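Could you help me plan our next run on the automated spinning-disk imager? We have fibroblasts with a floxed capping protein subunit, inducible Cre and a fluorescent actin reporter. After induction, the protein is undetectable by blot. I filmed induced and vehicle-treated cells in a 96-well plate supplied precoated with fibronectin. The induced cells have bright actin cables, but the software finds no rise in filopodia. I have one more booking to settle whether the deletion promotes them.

Most people would first lower the detection threshold or film more wells. Neither addresses the fact that every well has the same coating. Fibronectin can hide extra filopodia in fibroblasts lacking capping protein, and your cables may be the stress fibers that accompany this. Spend the booking on varying adhesion.

1. Divide an uncoated glass-bottom plate into thirds. Leave one bare, give one fibronectin at 20 µg/mL for an hour, and try 0.01% poly-L-lysine for 30 minutes on the last, rinsing with water.
2. Seed induced and vehicle-treated cells from two independent clones sparsely in each third, using identical serum.
3. Start filming once all groups have attached and control spreading has leveled off. Pilot this beforehand, and pipette slowly to avoid losing cells.
4. Count projections that extend outward, excluding strands left by retreating edges.
5. Compare the induced minus vehicle difference across coatings, then fix and stain for vinculin.

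Enlarged adhesions on fibronectin, together with extra filopodia elsewhere, would indicate masking. The size of that gain is not established, so estimate it from your own wells and report it by coating.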